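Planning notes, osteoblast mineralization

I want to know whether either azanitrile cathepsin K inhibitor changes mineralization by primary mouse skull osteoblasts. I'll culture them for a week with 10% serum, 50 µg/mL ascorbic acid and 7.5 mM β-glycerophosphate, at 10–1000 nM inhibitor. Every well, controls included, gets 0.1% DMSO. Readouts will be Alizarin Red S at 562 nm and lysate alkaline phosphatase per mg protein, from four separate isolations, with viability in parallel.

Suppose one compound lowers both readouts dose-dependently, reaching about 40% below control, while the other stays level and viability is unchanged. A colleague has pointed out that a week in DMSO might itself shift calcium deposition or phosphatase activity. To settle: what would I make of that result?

Could DMSO produce this pattern? It can affect osteoblast differentiation, but every well gets the same 0.1%, so any shift is already in the control. It can't create a trend with inhibitor dose, and the level series with the other compound shows as much. It would have to interact strongly with just one compound, which is unlikely at such a low concentration.

I also wonder about 7.5 mM β-glycerophosphate, which can drive mineral deposition that isn't true bone-like matrix. Since phosphatase releases that phosphate, the two readouts aren't fully independent. That limits what I can say about bone formation, but it doesn't explain away the fall. Unchanged viability and lower activity per milligram of protein also argue against simply having fewer cells.

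I'd conclude that one compound really does reduce mineralization and alkaline phosphatase activity in these cultures, by up to about 40% relative to vehicle, while the other has no detectable effect over 10–1000 nM. The DMSO objection doesn't change that. I wouldn't attribute the effect to cathepsin K itself, because if both compounds inhibit it in these cells, the difference points toward another target.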